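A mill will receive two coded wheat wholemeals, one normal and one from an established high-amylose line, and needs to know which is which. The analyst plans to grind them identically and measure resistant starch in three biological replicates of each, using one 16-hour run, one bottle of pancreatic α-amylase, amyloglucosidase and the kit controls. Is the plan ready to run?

Every reading will depend on a single batch of a reagent. Batches can differ in properties that the label omits, and replication within one merely repeats its bias. In this assay, another α-amylase lot can double a wholemeal's value while leaving kit controls and purified starch almost unchanged. Because the factor varies among flours, even a side-by-side ratio may belong partly to the bottle.

That may well happen here, so compare the possible shift with the decision required. High-amylose wholemeal reads roughly four or more times as high as normal wholemeal, even with lots that disagree about the amounts. The mill needs only the order of the two, and has no use for an exact percentage or ratio.

The plan is ready. Run it with the one bottle, confirm that the controls pass, and identify the higher-reading flour as the high-amylose wheat.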